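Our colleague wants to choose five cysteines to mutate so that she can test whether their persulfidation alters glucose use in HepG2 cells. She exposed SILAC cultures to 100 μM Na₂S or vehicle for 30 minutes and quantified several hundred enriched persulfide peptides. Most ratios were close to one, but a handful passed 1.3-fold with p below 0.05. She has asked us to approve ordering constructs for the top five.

The order should wait, because the ranking is useful only if the treatment induced something. Half an hour of sulfide salt can leave virtually no sites measurably raised, and testing hundreds of unchanged peptides can produce a few chance hits. She should apply a multiple-testing correction and regard candidates that fail it as possible noise.

Her most valuable next experiment is a HepG2 pilot comparing vehicle, her Na₂S treatment, and 200 μM Na₂S₄ for 30 minutes. She should scale ratios to the median of non-cysteine peptides in the unenriched input, since centering the eluate would hide a widespread rise. If polysulfide lifts most peptides while sulfide does not, the assay works and her pulse produced no detectable general response. If both are flat, she needs to check reagents, capture, and normalization.

To mutate susceptible cysteines, she can choose from a replicated polysulfide map. To study sulfide itself, she should first explore dose and duration, including hours of GYY4137. Results conflict across labs for reasons still untested, and sulfide salts do raise total persulfidation in some cells treated for 1 to 24 hours. Measuring total signal in her own cells would show whether a second assay agrees.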